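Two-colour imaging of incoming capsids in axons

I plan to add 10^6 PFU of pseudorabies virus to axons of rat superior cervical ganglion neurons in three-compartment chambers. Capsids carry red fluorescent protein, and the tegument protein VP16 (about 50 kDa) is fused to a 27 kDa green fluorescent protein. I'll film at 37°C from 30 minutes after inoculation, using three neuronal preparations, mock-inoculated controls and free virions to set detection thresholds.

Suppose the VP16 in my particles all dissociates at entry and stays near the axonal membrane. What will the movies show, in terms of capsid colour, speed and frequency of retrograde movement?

The green tag adds roughly half again to VP16's mass, which might matter if it travelled with the capsid. Here it is left behind at entry, and dynein recruitment depends on capsid-bound inner tegument, chiefly VP1/2, so the tag should not appreciably alter transport.

The movies will show red capsids moving without detectable green. Expect frequent, long retrograde runs at roughly 1–2 µm/s, interrupted by pauses and brief reversals, as for virus with untagged VP16. Most moving capsids will progress towards the cell bodies, although the number passing per minute will depend on how many enter. Virions still on the surface will show both colours, and shed VP16 may appear as largely stationary green signal.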